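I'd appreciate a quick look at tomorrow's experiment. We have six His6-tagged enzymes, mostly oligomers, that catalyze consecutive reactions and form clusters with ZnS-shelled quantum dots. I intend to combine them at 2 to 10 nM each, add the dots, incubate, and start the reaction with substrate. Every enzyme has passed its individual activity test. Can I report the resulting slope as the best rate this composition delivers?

That slope could understate what your clusters can do. Tags bind almost on contact, so premixing probably leaves neighbors to chance. Instead, give the dots one enzyme every 10 minutes, from first reaction to last. Expect the opposite sequence to fall below your premix. Also try alternating one-sixth portions of dots with successive enzymes at that spacing, which can raise flux again. The advantage has not appeared in every lab, so run both beside your premix and free enzymes in triplicate, with equal enzyme amounts and final incubations, and keep the fastest.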